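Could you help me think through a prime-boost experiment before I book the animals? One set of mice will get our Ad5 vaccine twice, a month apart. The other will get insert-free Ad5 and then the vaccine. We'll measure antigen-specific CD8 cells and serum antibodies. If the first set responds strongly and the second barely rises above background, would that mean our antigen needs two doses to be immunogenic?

No. A vaccine that works perfectly well in one dose could give that pattern. Your second set will have met Ad5 already, and in mice that usually blunts or wipes out both responses to the antigen it later encodes. Even one exposure can cut the CD8 response. Here is what I would do.

First, add mice given buffer and then vaccine. They show what one dose really achieves. Include mice given buffer twice to define background.

Next, sample all four sets two weeks after the second injection and again at the end.

Then compare insert-free-first with buffer-first vaccinees for each readout, using a two-sided test and a confidence interval. You need your own estimate because labs disagree even on similar schedules, and antibodies occasionally move upward.

If buffer-first vaccinees respond well while insert-free-first mice stay flat, vector exposure suppressed the response. If both stay flat while two doses work, one dose is inadequate under your conditions. Either way, calculate the prime's benefit as the two-dose response minus the buffer-first response.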